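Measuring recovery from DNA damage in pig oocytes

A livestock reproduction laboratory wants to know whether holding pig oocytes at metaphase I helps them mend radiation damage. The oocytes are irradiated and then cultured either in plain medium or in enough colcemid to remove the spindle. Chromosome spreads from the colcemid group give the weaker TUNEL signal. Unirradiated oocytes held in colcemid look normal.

Inspect the damaged, recovered bivalents and run a comet assay before crediting colcemid with better repair. In mouse oocytes, recovery in nocodazole disorganises damaged bivalents, and TUNEL fades while breaks persist, probably because the labelling enzyme cannot reach them. Drug-only and freshly damaged controls miss this, since it develops when damaged chromosomes recover without microtubules. For pigs and colcemid, it is a possibility to test. Comet lysis removes the access problem, so lost cruciform shapes and persistent tails alongside weak TUNEL indicate undetected damage. Claim better repair only if the comets agree.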